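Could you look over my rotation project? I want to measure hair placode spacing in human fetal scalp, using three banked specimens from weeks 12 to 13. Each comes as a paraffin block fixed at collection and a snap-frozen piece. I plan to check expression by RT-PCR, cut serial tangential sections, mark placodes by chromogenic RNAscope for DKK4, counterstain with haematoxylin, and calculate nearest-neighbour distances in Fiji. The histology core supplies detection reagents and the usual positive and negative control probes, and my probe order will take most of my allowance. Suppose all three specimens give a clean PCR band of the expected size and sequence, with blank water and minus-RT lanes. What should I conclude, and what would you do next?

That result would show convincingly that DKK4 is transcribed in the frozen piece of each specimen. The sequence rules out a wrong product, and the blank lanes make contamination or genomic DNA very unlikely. However, endpoint PCR can turn a handful of molecules into a clean band, while a map needs visible signal in nearly every placode. Since this marker is borrowed from mouse work, it is worth asking whether human placodes make enough of it.

Nobody could settle that from first principles, and it took staining the tissue to find out. DKK4 is generally undetectable by RNAscope in human fetal skin fixed without culture, although mouse placodes stain strongly. The evidence is thin and the cause unknown, but a sole DKK4 probe is a poor bet for your allowance.

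Spend an afternoon with public single-cell data from human fetal skin, checking how many placode cells express DKK4 compared with EDAR, FGF20 and SHH. Expect very few for DKK4, and order whichever of the other three is most consistently and selectively expressed there. Because the PCR tested different pieces, verify each block with the core's control probes before purchasing, then section and measure as planned.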